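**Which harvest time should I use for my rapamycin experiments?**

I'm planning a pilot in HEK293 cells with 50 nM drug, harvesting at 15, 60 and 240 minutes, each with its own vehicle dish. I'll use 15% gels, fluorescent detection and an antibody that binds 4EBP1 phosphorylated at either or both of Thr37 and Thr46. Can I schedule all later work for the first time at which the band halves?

**Best answer**

Most people would worry about signalling drifting as the medium ages, but your time-matched vehicles cover that. I'd look instead at using one band to time several molecular forms. A sum can stay nearly level while one ingredient changes sharply. In biofilm assays, dissolving all the stain in a well lets a heavy surface ring obscure growth on the bottom.

The ingredient most likely to fall is doubly phosphorylated 4EBP1, though whether it does in your cells at this dose needs checking. Losing one phosphate moves it into the single form, which still binds and can accumulate. The band may halve late or never, even in sensitive cells.

So don't read a flat blot as resistance. Grow light and heavy SILAC cultures for vehicle and drug, mix equal protein at each time, and digest 100–200 µg, keeping both sites together. Capture overnight at 4°C with your antibody, then measure each form's heavy/light ratio by mass spectrometry. Correct for total 4EBP1, plot both forms, and choose your harvest from the double form's decline.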